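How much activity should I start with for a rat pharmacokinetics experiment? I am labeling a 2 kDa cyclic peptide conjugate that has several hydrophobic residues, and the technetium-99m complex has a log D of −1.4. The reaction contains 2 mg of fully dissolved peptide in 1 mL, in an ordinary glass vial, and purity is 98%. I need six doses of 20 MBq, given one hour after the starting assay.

About 170 MBq will do, using the usual allowances for decay, purity and liquid left behind.

Wall binding becomes a serious concern when only a few micrograms of a peptide with hydrophobic residues are labeled in untreated glass. The vial can then keep most of the product, even with a negative log D. Your reaction contains 2 mg, hundreds of times more. Labeled and unlabeled molecules compete for a limited surface, and losing even 10 μg would cost only 0.5% of the peptide. You have no reason to silanize the vial or add carrier.

Your six doses total 120 MBq. Technetium-99m has a half-life of six hours, so the decay factor at one hour is 0.89. Allowing about 10% for droplets and syringe dead space, the starting activity is 120 / (0.98 × 0.89 × 0.90), or roughly 153 MBq. Rounding up to 170 MBq covers a modest delay. Assay each syringe before and after injection as you normally would, and use the net activity in your pharmacokinetic calculations.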